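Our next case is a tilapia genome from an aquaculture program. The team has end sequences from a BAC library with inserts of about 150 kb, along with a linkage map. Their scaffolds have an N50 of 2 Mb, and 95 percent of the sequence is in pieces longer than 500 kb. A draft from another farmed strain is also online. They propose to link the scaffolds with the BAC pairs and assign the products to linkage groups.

Before approving a plan like this, ask whether a clone can jump clean over a typical scaffold. When inserts are four to six times longer than the scaffolds, that happens constantly. Adjacent pieces end up in different chains, threaded through one another, and the assembly grows too long no matter how many ends you sequence. You then have to establish local order first, for instance from a close relative's draft.

Now look at these fish. Almost all the sequence sits in pieces more than three times the insert length. A clone that runs off one of them will land in the next substantial piece, because it cannot reach beyond it. There is no missing scale to fill, and taking order from the other strain would only add an assumption about shared chromosome structure.

So the team should proceed as proposed. They should require at least two consistent BAC pairs per join, estimate gaps from the insert size, and place the results on linkage groups. The usual plot of genetic against physical marker positions completes the job.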